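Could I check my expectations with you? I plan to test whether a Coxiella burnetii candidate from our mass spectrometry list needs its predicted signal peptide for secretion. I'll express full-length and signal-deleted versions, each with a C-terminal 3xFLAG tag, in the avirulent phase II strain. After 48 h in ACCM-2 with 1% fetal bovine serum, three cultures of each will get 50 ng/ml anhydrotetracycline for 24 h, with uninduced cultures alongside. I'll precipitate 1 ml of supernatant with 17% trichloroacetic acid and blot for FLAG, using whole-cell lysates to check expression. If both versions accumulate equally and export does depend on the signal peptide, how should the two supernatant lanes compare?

Reading a supernatant blot as secretion works best with bacteria that stay intact in a medium containing little protein, so it is worth asking whether your Coxiella cultures meet those conditions.

Lysis could release either version regardless of its signal peptide. However, ACCM-2 is designed to support this organism, and at 72 hours the cultures should ordinarily still be growing. To erase the difference, leakage would have to release about as much tagged protein as export does. That could happen with a very poorly exported or toxic protein, but nothing here suggests either. Your deletion construct also reports on this background, because at equal expression general lysis should put both versions into the medium. A little leakage would therefore add a faint band without removing the contrast. Probing for a cytoplasmic protein such as EF-Ts would check that the full-length construct isn't selectively damaging cells.

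The medium is not protein-free, since 1% serum contributes roughly 0.3 to 0.4 mg per ml, much of it albumin. Trichloroacetic acid will bring that down too, and loading the whole pellet could distort the gel, especially around 66 kDa. But the load is the same for both strains, the serum acts as a carrier during precipitation, and 3xFLAG detection is sensitive enough that a modest, equal fraction of each pellet should suffice. This affects how you load the gel, but is unlikely to change the comparison.

You should see a clear FLAG band in the induced full-length supernatant and little or none in the signal-deleted supernatant, with comparable bands in the lysates and little or nothing in uninduced cultures. If the signal peptide is cleaved, the secreted band should run at the mature size, roughly 2 to 3 kDa below the precursor, with its C-terminal tag retained. That pattern would support signal peptide-dependent secretion, although it would not identify how the protein crosses the outer membrane.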